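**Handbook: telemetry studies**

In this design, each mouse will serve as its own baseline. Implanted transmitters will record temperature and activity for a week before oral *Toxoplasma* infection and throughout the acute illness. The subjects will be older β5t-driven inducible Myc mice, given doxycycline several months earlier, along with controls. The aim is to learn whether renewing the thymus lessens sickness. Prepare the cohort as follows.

1. **Pilot the induction, comparing thymic ultrasound with cell counts.** This supplies your response rate and a size cutoff.
2. **Induce at least three mice per responder wanted.** About two thirds retain a small thymus after a two-week course.
3. **Classify by ultrasound before implantation and infection.** The reporter marks responders and nonresponders similarly, and infection quickly shrinks the thymus.
4. **Keep the classes apart.** Individual baselines do not undo the dilution caused by pooling transgenics, so summarize traces separately for enlarged mice, unenlarged mice, treated littermates and young controls.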